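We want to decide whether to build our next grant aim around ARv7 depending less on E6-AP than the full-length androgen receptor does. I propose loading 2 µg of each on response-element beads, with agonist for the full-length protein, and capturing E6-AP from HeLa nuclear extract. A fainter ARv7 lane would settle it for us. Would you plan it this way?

That lane could be faint simply from generous loading, since ARv7 recovers less E6-AP at about four times its best input, even with unbound receptor removed.

Run complete pulldowns at zero, one quarter, one and four times a starting amount of 0.25 µg for ARv7 and 2 µg for full-length receptor. Blot for E6-AP and retained receptor, then compare the isoforms at their own best inputs, however unequal. This is workable, though not proven more accurate than matching amounts. Commit to the aim only once the difference persists there and is confirmed in cells.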